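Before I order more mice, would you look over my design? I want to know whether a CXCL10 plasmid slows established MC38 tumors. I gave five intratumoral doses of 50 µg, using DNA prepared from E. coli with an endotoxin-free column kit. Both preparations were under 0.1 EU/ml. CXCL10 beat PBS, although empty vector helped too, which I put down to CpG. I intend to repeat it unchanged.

Repurify both plasmids first. Columns can let through bacterial immunostimulants that endotoxin assays overlook, and these can mimic a CpG effect.

Mix the DNA with 0.03 volumes of TE-equilibrated Triton X-114, ice it for 15 minutes, and warm it to 37°C for ten. Spin at room temperature for two minutes at 400 × g and save the top phase. Do this three times, then precipitate, wash, and redissolve.

The evidence is slim, so compare growth under PBS and the same empty vector before and after extraction. Pursue CpG only if the delay remains.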